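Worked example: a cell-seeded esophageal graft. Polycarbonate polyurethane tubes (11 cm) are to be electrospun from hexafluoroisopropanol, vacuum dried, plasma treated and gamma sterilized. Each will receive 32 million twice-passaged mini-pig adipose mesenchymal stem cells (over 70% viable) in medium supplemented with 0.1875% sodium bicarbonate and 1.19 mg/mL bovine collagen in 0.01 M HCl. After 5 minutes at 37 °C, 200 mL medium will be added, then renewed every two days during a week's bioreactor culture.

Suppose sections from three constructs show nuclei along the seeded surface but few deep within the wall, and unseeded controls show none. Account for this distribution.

Seeding by applying a suspension fills sponges and open meshes because their connected pores are much larger than cells. Electrospun walls usually lack that property. Their gaps are roughly a few micrometres across, whereas suspended mesenchymal cells are roughly 15–25 μm, and the cells cannot digest polyurethane to widen a path. The wall therefore acts as a filter, and any collagen that gels on warming further holds cells at its surface.

Could cells instead have entered and died? Residual hexafluoroisopropanol is toxic, but vacuum drying thin fibres and repeated 200 mL medium changes should leave little exposure, and toxicity would affect surface cells too. The acid is also an unlikely culprit, since about 22 mM bicarbonate exceeds the at most 10 mM HCl. Oxygen shortage could discourage deep growth, but explaining the pattern by death requires extensive entry first, which these pores make unlikely.

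The distribution most likely reflects seeded cells attaching and remaining as a surface layer because the fine mesh restricts infiltration. The blank controls support the nuclei coming from those cells. This is the expected result and does not suggest a toxic scaffold, although nuclei alone do not establish the living fraction, which would need a live/dead stain.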